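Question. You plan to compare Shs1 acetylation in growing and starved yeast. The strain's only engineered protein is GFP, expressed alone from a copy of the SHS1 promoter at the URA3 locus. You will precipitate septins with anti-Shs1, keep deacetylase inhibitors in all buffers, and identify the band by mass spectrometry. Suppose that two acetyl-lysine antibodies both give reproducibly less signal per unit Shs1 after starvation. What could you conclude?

Model answer. Loss of acetyl groups in the extract is the obvious objection, but both samples are protected by inhibitors throughout.

A subtler issue is that a modification is being measured in a strain carrying a label. Extra bulk on a protein can change which molecules reach it, so the labelled form may misrepresent the natural one. Fusing GFP to the end of Shs1 sharply lowers its detectable acetylation, which is why pulldowns by tag should use its partner Cdc11.

Such interference needs a physical attachment, however. This GFP shares only a promoter sequence with Shs1 and is made as a separate protein. Every septin is native, and the capturing antibody arrives after lysis.

The ordinary reading therefore holds, with no new strain required: starvation reduces the Shs1 acetylation that these antibodies detect.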